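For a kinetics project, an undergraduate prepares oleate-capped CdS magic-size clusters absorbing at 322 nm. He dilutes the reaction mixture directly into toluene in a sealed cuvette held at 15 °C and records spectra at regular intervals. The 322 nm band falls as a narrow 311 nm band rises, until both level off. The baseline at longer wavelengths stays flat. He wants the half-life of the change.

**1. When does oleate become a liability for these clusters?**

Trouble can arise when they are purified, as in making powder for structural analysis. Some may become ordinary quantum dots, which is why such powders are better synthesized with phenylacetate. Findings vary among laboratories, so compare spectra before and after any workup of your own.

**2. Does this student need another ligand?**

No. His clusters went straight from the reaction mixture into the cuvette, so they never met the step that causes the trouble. The flat baseline agrees with that. Oleate is suitable for solution kinetics, and he can read the changing bands as the usual conversion between isomers.

**3. How should he obtain the half-life?**

He should fit the 322 nm absorbance to A(t) = A∞ + (A₀ − A∞)exp(−kt), where A₀ and A∞ are the initial and final values. If the residuals show no trend, the half-life is ln(2)/k. He should report it with the solvent, concentration and temperature, because the rate depends on conditions.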